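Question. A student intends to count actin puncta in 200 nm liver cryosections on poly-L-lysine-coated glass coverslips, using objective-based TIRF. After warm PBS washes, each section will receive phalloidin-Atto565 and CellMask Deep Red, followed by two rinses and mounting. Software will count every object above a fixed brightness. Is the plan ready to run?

Model answer. The count assumes that adding a second label leaves the first one's pattern unchanged. Some pairs instead create surface deposits, which TIRF emphasises and a brightness threshold accepts.

On waveguide chips, phalloidin with CellMask gives dense spots that phalloidin alone does not, with either Atto565 or Atto647N. The cause is unknown and the effect has not been shown on glass, but it would inflate this count, so a pilot is needed.

Stain adjacent sections on separate coverslips, one with phalloidin alone and one with the pair. Compare them at identical settings, including the bare glass. Extra spots with the pair would implicate the combination. Until it is cleared, count on phalloidin-only sections and stain membranes separately. Inspect the membrane background too, since these dyes bind chips, where an initial bleach reduces the glow.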